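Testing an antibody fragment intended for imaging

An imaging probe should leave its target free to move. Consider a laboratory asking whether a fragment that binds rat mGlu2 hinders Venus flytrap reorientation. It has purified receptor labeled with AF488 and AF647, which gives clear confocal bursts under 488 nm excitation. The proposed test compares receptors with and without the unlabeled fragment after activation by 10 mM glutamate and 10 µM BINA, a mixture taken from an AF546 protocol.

Both arms of this test should start with 1 µM BINA. The borrowed concentration is suitable for a green-excited donor, whereas blue excitation brings out fluorescent background from BINA. Having the same background in both arms does not solve the problem, because lost bursts and noisier efficiencies can mask a modest effect of the fragment. One micromolar is expected to preserve burst detection and, with glutamate saturating, to drive full reorientation.

This value has not been shown to be optimal, and the background has not been quantified. The laboratory should therefore examine receptor-free mixtures with and without BINA at the intended laser power, looking for rates far below the burst threshold. It should also establish that its rat receptor, labeled for green excitation, reaches equal reoriented fractions at 1 and 10 µM. Closure is an unsuitable readout for that check, since glutamate alone closes most domains.

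Each burst is then corrected by subtracting its duration times the background rate for that channel and sample. A reproducibly smaller active population with the fragment indicates that the probe interferes.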